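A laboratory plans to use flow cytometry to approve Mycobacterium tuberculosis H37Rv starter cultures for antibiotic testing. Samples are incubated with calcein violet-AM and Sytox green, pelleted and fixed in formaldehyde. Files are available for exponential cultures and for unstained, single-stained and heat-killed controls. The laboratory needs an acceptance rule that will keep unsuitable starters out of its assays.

An acceptance rule depends on what a healthy culture should read. For exponential H37Rv, that is about 90–95% calcein-only and 0–5% Sytox-only. Calcein loads well despite the waxy envelope, and both signals withstand fixation. A rule that allowed for large processing losses by accepting 60–70% would pass the ageing cultures it ought to exclude.

First establish the gates. Check spillover with the single stains, and enclose over 95% of unstained cells in the double-negative region, which sets the calcein threshold. Then draw the live polygon so that its Sytox edge clears the entire live cluster of an untreated, dual-stained sample. Live cells have some green background, so quadrants taken from unstained cells could fail a good starter. Outline the dual-stained, heat-killed cells as dead, and count the remaining upper region as double-positive.

Accept starters near 90% calcein-only or above, and investigate those well below. Excess double-positives with few Sytox-only cells suggest an old culture. Because the reference range rests on one strain in one laboratory, settle the exact cutoff using several independent young cultures of your own.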